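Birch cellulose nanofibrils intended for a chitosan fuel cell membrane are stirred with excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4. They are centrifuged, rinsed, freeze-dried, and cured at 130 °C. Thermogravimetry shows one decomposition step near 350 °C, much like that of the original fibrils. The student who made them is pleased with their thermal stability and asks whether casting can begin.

**1. Does the thermogram justify casting?**

No, it suggests essentially unmodified cellulose. Retained silane should add losses near 230 and 470 °C. Acid stabilizes silanols, so the reagent probably stayed uncondensed and escaped during rinsing. A hotter cure could not bring it back.

**2. How should the preparation be repeated?**

The decisive correction is to use pH 8. Hydrolyze about 60 mmol of silane per gram of dry cellulose at that pH for two hours. Add fibrils dispersed in methanol to reach roughly 2:1 water/methanol, readjust to pH 8, and allow 24 hours of stirring at ambient temperature. Follow with centrifugation, water washing, freeze-drying, and one to three hours at 110–150 °C.

**3. What would count as success, and what remains uncertain?**

Ethanol-washed product should show both extra losses and a positive zeta potential, unlike untreated fibrils. Check this directly, since other fibril types may behave differently. Success does not demonstrate grafting or a better fuel cell. Aggregates also form and may reduce power, so use electron microscopy and include unfilled and untreated-fibril membranes.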